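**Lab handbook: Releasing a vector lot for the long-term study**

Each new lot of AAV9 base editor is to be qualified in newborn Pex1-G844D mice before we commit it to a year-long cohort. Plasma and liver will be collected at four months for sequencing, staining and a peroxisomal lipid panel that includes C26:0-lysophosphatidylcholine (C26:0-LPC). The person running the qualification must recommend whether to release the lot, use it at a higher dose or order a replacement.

Release depends on whether the lot rescues the liver, so settle how you will recognize rescue first.

1. **Leave C26:0-LPC out of the pass criteria.** This step matters most. In these mice it stays at untreated levels through about four months, in both plasma and liver, while total liver C26:0, fat staining and gene expression return to near normal. Requiring the diagnostic marker to fall would make you discard good vector.

2. **Include vehicle-treated mutants and wild types.** Match their age and diet to the treated group. They define the diseased and healthy levels, and diet matters because phytanic acid comes from food.

3. **Sequence the target site in liver.** A working treatment eventually corrects roughly half of the alleles. This tells you whether the editor arrived and acted.

4. **Measure total C26:0 and phytanic acid in liver.** Both should approach wild-type levels. Total C26:0 sums free and esterified forms, so it can fall while one form stays high. Do not substitute plasma total C26:0, which falls only mildly.

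5. **Score fat staining on coded sections.** This shows whether the tissue has recovered along with its chemistry.

6. **Record C26:0-LPC beside the other results.** The reason it persists is unknown, as is whether it does harm or falls later, so carry the measurement into the year-long cohort.

7. **Decide from steps 3 to 5 together.** These readouts show liver recovery, although they have not been compared as predictors of long-term health. If none improves, hold the lot and examine delivery, editing and sampling time. If editing is as expected and the histology and responsive lipids have recovered, release the lot at the planned dose, even with C26:0-LPC unchanged.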